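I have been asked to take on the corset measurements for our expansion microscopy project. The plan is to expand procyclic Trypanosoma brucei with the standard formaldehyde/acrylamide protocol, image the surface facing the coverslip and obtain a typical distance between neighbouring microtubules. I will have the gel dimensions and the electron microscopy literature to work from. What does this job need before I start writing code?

My instinct is to calculate where the peak belongs, but the literature spacing times the gel factor will put me in the wrong place. This corset comes out roughly a quarter wider than that. Checking cell length or axoneme diameter would falsely reassure me, because both do follow the gel.

So the images have to tell me the period. Once I have measured the gel factor, I will take confocal stacks at 50–100 nm per pixel with 100 nm z-steps, and average-project about ten patches parallel to the image plane. I need to look over each patch's whole Fourier spectrum, pick the strongest periodic band and take one over its frequency. Transforming that band back should return most of the stripes, and transforming the rest back should not.

I cannot just divide to get native spacing either, since that takes an independent reference for the corset. I will write the code last, centre its window on the observed band, and hand over expanded spacings together with the gel factor.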